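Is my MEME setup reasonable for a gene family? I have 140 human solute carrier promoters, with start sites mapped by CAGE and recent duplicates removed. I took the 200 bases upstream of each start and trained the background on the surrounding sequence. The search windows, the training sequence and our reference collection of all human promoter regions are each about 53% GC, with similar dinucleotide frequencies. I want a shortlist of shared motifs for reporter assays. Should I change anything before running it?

Sets like yours come from cutting windows beside mapped start sites, so they inherit the base composition of wherever the genes sit. When a family sits in unusually AT-rich DNA, a locally trained model makes real AT-rich sites look ordinary, and a second search against all promoters can recover them. Your windows, flanks and reference collection have the same composition, however, so the two models would be nearly interchangeable. Run MEME as configured, and check the candidates for enrichment, position and conservation before choosing reporters.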